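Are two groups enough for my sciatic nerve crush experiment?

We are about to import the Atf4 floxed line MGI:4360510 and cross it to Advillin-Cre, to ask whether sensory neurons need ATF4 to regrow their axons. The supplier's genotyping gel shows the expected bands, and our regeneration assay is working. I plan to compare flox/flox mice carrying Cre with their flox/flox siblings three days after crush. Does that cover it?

A floxed control carries its insertion in every cell, and yours reportedly breaks Atf4's first splice donor, making homozygotes null without Cre. Both groups could therefore be knockouts. This rests on one colony, so request DNA and tissue before importing. Sequence the insertion junctions, and blot injured ganglia from Cre-negative homozygotes beside those of true wild-type littermates. After background and loading correction, divide homozygote ATF4 by wild-type ATF4. A value near one supports your design, an intermediate value requires wild-type controls, and a value near zero means you need another allele.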